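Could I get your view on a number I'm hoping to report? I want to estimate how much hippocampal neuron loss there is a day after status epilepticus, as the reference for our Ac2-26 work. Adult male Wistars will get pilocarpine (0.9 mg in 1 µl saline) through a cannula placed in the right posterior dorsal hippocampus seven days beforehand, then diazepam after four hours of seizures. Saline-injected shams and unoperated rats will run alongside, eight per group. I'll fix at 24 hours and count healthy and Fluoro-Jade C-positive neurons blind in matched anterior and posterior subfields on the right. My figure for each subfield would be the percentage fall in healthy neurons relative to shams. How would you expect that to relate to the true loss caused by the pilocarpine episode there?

The first thing I'd wonder about is the cannula, since you're counting on the implanted side. It will kill some neurons and leave gliosis along its track, mainly within roughly a few hundred micrometres. But your shams have the same implant, the same seven days of recovery and the same injected volume, so that loss is already in your denominator. If surgery left 95 of every 100 neurons and the episode killed 40% of those, you'd count 57 against 95 and still get 40%.

For the implant to mislead you, it would have to do different damage in the two groups or substantially change how vulnerable the surviving neurons are. Placement is the same in both, and a narrow, week-old track is a small insult beside four hours of status epilepticus. Any local interaction is unlikely to shift a whole subfield's count much, especially anteriorly. Your unoperated rats will also show how much the surgery and injection cost on their own.

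I'd expect shams to look close to unoperated animals away from the track, with little Fluoro-Jade C staining, and the pilocarpine rats to show fewer healthy neurons and more staining in vulnerable areas such as the hilus, CA3 and CA1. Your percentage fall should be a fair estimate of the true loss caused by the episode in each subfield at 24 hours. Report it with a confidence interval and use it as your Ac2-26 reference.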